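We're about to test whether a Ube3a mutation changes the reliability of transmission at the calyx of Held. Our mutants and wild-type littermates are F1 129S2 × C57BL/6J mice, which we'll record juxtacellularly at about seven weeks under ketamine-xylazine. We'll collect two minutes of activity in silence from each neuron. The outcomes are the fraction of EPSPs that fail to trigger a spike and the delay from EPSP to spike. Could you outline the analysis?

Calyx synapses in these hybrids fire fast spontaneously and depress very little during sound. That calls for a different strain when the aim is to measure sound-evoked depression or recovery from it. Your outcomes are spontaneous failures and delays, which can reveal genotype differences in hybrids as well as in C57BL/6J, so go ahead with your mice.

1. With genotype concealed, detect every EPSP in each stable recording and mark whether it triggers a postsynaptic spike.
2. Calculate each cell's failure fraction as the number of EPSPs without a spike divided by the total number of EPSPs.
3. For successful events, measure the time from the EPSP's steepest rise to the spike's steepest rise, and average it within each cell.
4. Compare failure counts using a binomial mixed model, with genotype as a fixed effect and cells nested within mice. Compare mean delays using a linear mixed model with mouse as a random effect.

Report both genotype effects across your cells, with confidence intervals and the number of animals.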